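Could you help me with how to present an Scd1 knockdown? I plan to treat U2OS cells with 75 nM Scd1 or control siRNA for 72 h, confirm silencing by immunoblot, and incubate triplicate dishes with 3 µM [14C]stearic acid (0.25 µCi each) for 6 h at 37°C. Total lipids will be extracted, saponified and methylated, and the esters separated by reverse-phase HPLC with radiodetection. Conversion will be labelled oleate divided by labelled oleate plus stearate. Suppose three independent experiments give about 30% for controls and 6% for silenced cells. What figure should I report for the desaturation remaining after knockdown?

Your readout is a fraction of the label recovered from each dish, which matters if silenced cells take up less stearate or are fewer after 72 hours. Halving uptake would halve both peaks and leave the fraction unchanged. Uptake could distort it by changing enzyme saturation, but 3 µM is a modest dose, and a fivefold effect by that route is implausible. Total recovered counts per milligram of protein will show any large difference.

Desaturase assays were classically developed with liver microsomes, where incubations are short, substrate stays available and the product has few other fates. Living U2OS cells only approximate those conditions. They esterify both fatty acids, but saponifying total lipids recovers these pools. They can also elongate or oxidise them and recycle label into palmitate, which can run close to oleate on reverse phase. Over six hours, these routes should be minor compared with esterification, and you can check the separation with standards.

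The microsomal method also assumes an initial rate, whereas your controls have converted 30% of the recovered label. As a rough check, a first-order correction gives rates proportional to 0.357 and 0.062, or about 17% remaining instead of 20%. That model is only approximate in cells, but it shows that curvature is unlikely to alter your conclusion.

Report about 20% of control desaturation remaining, an 80% reduction, calculated as 6 divided by 30. Average the triplicates, calculate the ratio within each experiment, and give the mean and spread of the three ratios alongside the raw conversions and immunoblot. You could write, “Scd1 silencing reduced conversion of [14C]stearate to oleate in intact cells from 30% to 6% over 6 h, to approximately 20% of control.”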